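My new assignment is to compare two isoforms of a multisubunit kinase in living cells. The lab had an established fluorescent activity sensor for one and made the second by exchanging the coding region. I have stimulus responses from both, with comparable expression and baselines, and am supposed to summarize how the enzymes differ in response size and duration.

What I lack is evidence that the second sensor forms its proper complex. Tolerance of tags need not transfer between relatives: labelling both ends leaves CaMKIIα assembled, yet seems to yield many smaller species with CaMKIIβ. That evidence comes from lysate, and the consequences in cells are inferred. Still, where subunits prolong activity by phosphorylating their neighbours, losing those neighbours should make responses weaker and shorter. Even a decay constant, independent of scale, would mislead me.

So sizing comes first. I will run cleared lysate for each sensor on a size-exclusion column with fluorescence detection, using the same isoform with one tag as the benchmark. I will compare the areas of the assembled and later peaks, and check a denaturing gel for breakdown products.

If assembly is faulty, I will move the tags or vary the linkers, then size and image again to see whether the difference persists. Amplitudes will also need calibration. Meanwhile, my summary will describe differences between sensors and list assembly as a possible explanation.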